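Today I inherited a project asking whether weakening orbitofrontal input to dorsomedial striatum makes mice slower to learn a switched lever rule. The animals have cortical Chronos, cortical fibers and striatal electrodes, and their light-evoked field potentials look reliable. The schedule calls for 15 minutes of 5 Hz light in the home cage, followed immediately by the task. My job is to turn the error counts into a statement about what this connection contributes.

The usual approach compares errors between stimulated and unstimulated mice, but that assumes the light weakened something. Slice recipes carry over to only some awake preparations. Here, 5 Hz and theta-burst are both likely to leave responses essentially unchanged, so I could dismiss a connection I had never altered.

I need to establish the manipulation first. Five minutes at 60 Hz is my best candidate for strong depression, although support is slim and other labs' experience is mixed.

I will therefore compare it with 5 Hz and with time-matched test pulses alone, recording for 30 minutes before and after. I will convert peak-to-peak amplitudes to percentages of baseline, average within mice, and subtract the control change. A protocol goes forward only if its confidence interval supports substantial depression lasting as long as the task.

Then I can compare errors, confirming depression in the task animals too. I will track speed, since sluggishness after 60 Hz could resemble poor learning, and I will leave open whether the change is synaptic or cortical.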